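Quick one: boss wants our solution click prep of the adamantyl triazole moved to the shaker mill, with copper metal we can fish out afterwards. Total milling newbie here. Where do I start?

Start with copper balls in a steel jar, since they both grind and catalyse, and lift out with tweezers. I'm assuming you're using 1-azidoadamantane or a similarly stable organic azide. Don't mill sodium azide with copper, as it can form explosive copper azides.

1. Load a 10 to 15 mL jar with about 250 mg total of azide and alkyne at 1:1, plus two 10 mm copper balls. Leave out the copper salt, but try runs with and without one equivalent of sodium ascorbate. Copper balls may not need it, but it can help even with the metal, possibly by reducing surface oxide to copper(I).
2. Add about 50 µL of ethyl acetate or ethanol to help mixing.
3. Balance with an equally heavy jar, and have someone check your clamping.
4. Mill at 25 to 30 Hz in 30 minute periods. Let it cool, open it in the hood, scrape down and check by TLC or IR (azide near 2100 cm⁻¹). This bulky substrate may need six to eight hours, so continue while conversion rises.
5. Remove the balls, rinse everything with ethyl acetate, filter, wash with aqueous EDTA and purify as usual.

Weigh the balls before and after, because slight wear helps supply the catalyst. If conversion is poor or you have no copper balls, use steel ones with an equivalent of copper powder, which is usually faster and filters off through Celite.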